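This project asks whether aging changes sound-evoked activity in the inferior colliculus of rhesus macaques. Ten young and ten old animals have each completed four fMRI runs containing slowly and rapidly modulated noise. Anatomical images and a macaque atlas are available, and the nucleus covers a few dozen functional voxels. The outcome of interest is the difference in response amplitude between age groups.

**Rationale.** Averaging peak voxels within a single outline assumes that measurement bias is equal at both ages. In human tinnitus imaging, an increase seen with manual outlines can disappear under a template with fixed voxels. The outline appears chiefly responsible and can shift one group more than the other. Support for this is sparse and does not establish the same behavior in macaques, so we will measure it here.

**Masks.** Every animal will receive an atlas mask and a manual mask drawn on scans coded to conceal age. This is our principal sensitivity comparison.

**Voxels.** Within both masks we will retain the highest 10% according to (a) each condition's t-statistic and (b) one omnibus F-test of all conditions against baseline. The atlas mask with rule (b) is designated primary, without any presumption of greater accuracy. Modulation-rate contrasts and connectivity will use rule (b), which holds the tissue constant. To guard against selection bias, we will also select voxels on odd runs and measure them on even runs.

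**Estimation.** Percent signal change will equal 100 × mean condition coefficient / mean baseline signal in the same voxels. All combinations will share the same animals and model. Each will be reported with young and old means and their difference with a 95% confidence interval. Masks will be exchanged with selection held constant, and vice versa.

**Interaction.** Each animal's manual-minus-atlas amplitude will be compared between ages. A change in significance will not substitute for this test.

**Discrepancies.** Disagreement will prompt age-group comparisons of mask volume, registration quality and temporal signal-to-noise, together with inspection of whether retained voxels fall within the colliculus.

**Reporting.** We will assert an age effect only if its sign and approximate magnitude agree across masks. Otherwise we will describe it as dependent on method. Should only one mask prove feasible, the finding will be labeled provisional.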